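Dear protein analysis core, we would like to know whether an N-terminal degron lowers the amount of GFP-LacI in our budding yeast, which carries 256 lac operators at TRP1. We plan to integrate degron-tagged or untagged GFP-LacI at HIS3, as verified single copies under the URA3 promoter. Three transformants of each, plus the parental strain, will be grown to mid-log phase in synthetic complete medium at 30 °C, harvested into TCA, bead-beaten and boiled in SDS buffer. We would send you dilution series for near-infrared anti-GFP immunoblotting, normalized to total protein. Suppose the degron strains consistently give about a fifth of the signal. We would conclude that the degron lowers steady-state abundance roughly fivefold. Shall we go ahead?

A fivefold difference on a blot could come from recovery or detection as well as abundance, so I considered both for these strains.

GFP-LacI bound to the operator array might be lost with the chromatin in a gently cleared lysate, which would exaggerate the difference if the degron mainly removed free protein. TCA, bead-beating and boiling in SDS should recover both pools. TCA also stops proteolysis quickly, making it unlikely that the degron protein is selectively lost after harvest. The tag should not mask GFP epitopes on a denaturing blot.

Binding to the array could shelter some protein from degradation, and operator repeats can shorten by recombination. This might make the size of the effect specific to your background, but it would not make the measurement wrong. Chance differences in array length are also unlikely to give the same result across three transformants of each construct. Verified single copies at the same locus address gene dosage, and the shared promoter and medium mean that uracil regulation should affect both constructs alike.

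The URA3 promoter is modest, so a fifth of the control signal could approach background. Your parental strain will identify cross-reacting bands, and the dilution series will show whether both signals lie in the linear range. Ubiquitinated forms could migrate above the main band, but these are usually a small, short-lived fraction and are unlikely to hide four-fifths of the protein. Finally, an N-terminal addition could alter translation or mRNA stability as well as protein turnover. That would matter if you claimed a shorter half-life, but you are claiming only lower steady-state abundance.

Please go ahead as planned. I am confident that the risk of a misleading result is low, and that a consistent fifth of the signal would support a roughly fivefold reduction in GFP-LacI in this background under these growth conditions.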